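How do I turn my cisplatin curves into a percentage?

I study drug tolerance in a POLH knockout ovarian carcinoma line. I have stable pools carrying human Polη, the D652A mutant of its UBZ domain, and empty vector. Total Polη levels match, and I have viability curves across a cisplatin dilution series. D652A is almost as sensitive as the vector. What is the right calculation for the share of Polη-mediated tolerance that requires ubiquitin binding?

Read off the concentration leaving 37% survival for each pool and compute (wild type − construct)/(wild type − vector). That gives the fraction of rescue lost, but D652A alone may inflate the answer you want. After UV, UBZ point mutants can be poorly represented on chromatin and rescue badly, while nuclear Polη with the whole domain cut off still does much of the job. Matching total levels does not exclude this.

1. Make the key missing pool, expressing residues 1–511 followed by a nuclear localization signal. The native signal goes with the tail.

2. Add full-length Polη mutated only in PIP2, the PCNA-binding box near residue 707, which the truncation also lacks. This is your reference for the truncation.

3. Add a full-length mutant of all three PIP boxes, plus the truncation mutated in PIP1 (near 443) and PIP3 (near 483). Use alanines at the conserved hydrophobic positions. PCNA contacts can cover for a missing UBZ, so worse rescue by the shorter protein would point to a contribution you could otherwise miss.

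4. Check where each protein goes in treated and untreated cells. Wash out soluble protein with mild detergent and release chromatin from the pellet with micrococcal nuclease. Blot both fractions beside whole-cell and insoluble material. Don't substitute microscopy, because PIP2 mutants reach chromatin and rescue UV survival without making foci.

5. Repeat the curves with all pools at similar expression, and apply the formula.

If D652A is low on chromatin and more sensitive than 1–511, report the truncation's fraction lost minus the PIP2 mutant's. Neither D652A nor 1–511 has a working UBZ, so lost binding cannot explain the gap between them. If they match and both load normally, your original reading is safer.

Call the number an estimate, since the tail also carries RAD18-binding, REV1-binding and regulatory sites. The evidence comes from short-term UV assays with caffeine in fibroblasts, so the gap may differ with cisplatin.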